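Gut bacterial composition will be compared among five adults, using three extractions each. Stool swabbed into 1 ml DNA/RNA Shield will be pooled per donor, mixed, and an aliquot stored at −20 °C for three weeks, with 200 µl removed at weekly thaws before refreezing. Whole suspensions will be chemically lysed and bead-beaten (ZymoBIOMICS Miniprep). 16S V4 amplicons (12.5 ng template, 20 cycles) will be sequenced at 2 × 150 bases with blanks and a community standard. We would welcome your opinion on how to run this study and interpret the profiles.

I'll follow the DNA from the swab onward. Shield stops growth and inactivates nucleases, so composition is essentially fixed at collection. Could weekly thawing shift it? Fragile cells may burst, but their DNA stays protected in the liquid. That would matter if you pelleted the cells and discarded the supernatant. Since you extract whole suspension, both released DNA and intact cells go forward. Breakage would have to approach the roughly 290-base amplicon length to matter, far beyond what three thaws should cause.

Next I wonder what gets left behind. Particles settle, so I would mix thoroughly before each 200 µl withdrawal. Tough Gram-positive cells can resist lysis, but chemical treatment plus consistent bead-beating should keep that bias modest and similar across donors. A whole-cell community standard will show its size. With 12.5 ng of template and 20 cycles, reagent DNA and PCR artefacts should contribute little.

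Finally, reads could be lost at merging. The V4 insert is about 253 bases, giving roughly 47 bases of overlap when sequencing starts after the primers, as in the usual custom-primer setup. If your reads include the primers, overlap falls to about eight bases, and I would analyse the forward reads.

I would run the study as planned. I expect each donor's three extractions to cluster tightly, with much larger differences between donors and little trend across thaws. Interpret the profiles as relative abundances, mostly at genus level, for five sampled stools, with the triplicates measuring combined storage and processing variation.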